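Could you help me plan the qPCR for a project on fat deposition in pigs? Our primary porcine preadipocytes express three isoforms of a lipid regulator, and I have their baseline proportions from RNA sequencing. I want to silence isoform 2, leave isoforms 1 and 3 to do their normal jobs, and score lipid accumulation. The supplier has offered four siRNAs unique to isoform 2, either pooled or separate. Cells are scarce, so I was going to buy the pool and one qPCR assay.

Buy the siRNAs separately and measure all three isoforms after each one. Isoforms 1 and 3 may well leave their control levels despite lacking the target sequence. Such changes are often reproducible, run upward or downward according to the siRNA, and are usually smaller than the change in the target. A pool and a single assay would conceal which isoform mixture produced your phenotype.

Start with a small pilot. Most of the evidence concerns a handful of genes in a mammary line, so I cannot predict directions or sizes in pig cells, and some siRNAs may leave the siblings alone.

Set up the four siRNAs, a non-targeting control, another independently transfected control for noise, and a pool that hits every isoform. Expect some siRNAs to work much better than others. At about 48 hours, run three isoform-specific assays, a shared-region assay and your reference genes. These can all use the same cDNA, which spares your cells.

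Express each result as 2^(−ΔΔCt). Call isoform 2's level T and the others S1 and S3, then report these with T/S1 and T/S3. Treating a sibling as unchanged would understate the skew if it rose and flatter your selectivity if it fell.

Do three independent transfections, and believe shifts that repeat and exceed the differences between controls. As a check, multiply each isoform's level by its baseline fraction and add the three products. The sum should be close to the shared-region result.

Carry forward any siRNA that reduces isoform 2 both against control and against its siblings, even if they move. If all three drop similarly, label it a whole-gene knockdown.

Finally, compare lipid accumulation with the levels and ratios. Your strongest evidence would be an effect that persists whether the siblings rise or fall and differs from silencing them directly. Without that, sibling or off-target effects remain plausible. Do not give up if the all-isoform pool does nothing, since it can miss an isoform-specific role.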